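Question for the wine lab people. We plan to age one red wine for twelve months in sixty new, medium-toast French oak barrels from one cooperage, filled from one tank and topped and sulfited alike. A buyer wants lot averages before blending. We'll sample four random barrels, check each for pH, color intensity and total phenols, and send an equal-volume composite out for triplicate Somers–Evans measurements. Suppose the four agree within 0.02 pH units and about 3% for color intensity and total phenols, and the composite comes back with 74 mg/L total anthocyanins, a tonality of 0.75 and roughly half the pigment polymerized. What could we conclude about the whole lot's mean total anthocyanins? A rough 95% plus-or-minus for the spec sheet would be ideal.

One tank, one cooperage and four randomly chosen barrels make the composite a fair estimate of the lot mean, provided the barrels hold similar volumes. The plus-or-minus depends on how much anthocyanins differ between barrels, though, and pooling erased that information. Your triplicates describe only how well the laboratory repeats itself on one mixture.

It is tempting to borrow the 3% agreement from the other measurements, so consider what they detect. Total phenols mostly reflects tannins and other phenolics, among which 74 mg/L of anthocyanin is a small part. The pH reflects acid balance. Color intensity counts polymeric and brown pigments along with the small fraction of free anthocyanin that is colored at wine pH. With half the pigment polymerized, the polymers probably dominate that reading, so barrels could look alike while differing noticeably in free anthocyanin.

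The Somers–Evans figure, despite the word total, estimates that free pool by taking absorbance in acid and subtracting an allowance for bisulfite-resistant pigment. Oxygen entry varies even among matched barrels, and it can both destroy free anthocyanins and promote their conversion into the pigment being subtracted. Uniform topping and sulfiting help without removing that variation. The tonality of 0.75 is plausible for a year in oak and raises no alarm, and mixing such similar wines should introduce little bias.

With four barrels, the 95% margin is about 1.6 times the standard deviation between them. A spread of 5% would give roughly plus or minus 6 mg/L, while 15% would give about 18. Your results cannot reliably distinguish those cases.

For now, I would put “approximately 74 mg/L by Somers–Evans, composite of four randomly selected barrels out of sixty” on the sheet, without a confidence interval. To supply one, send the four barrel samples for separate analysis and report their mean plus or minus 1.6 times their standard deviation. I think 74 is a reasonable central estimate, but I am quite sure that the composite and those companion measurements cannot support a 95% claim.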